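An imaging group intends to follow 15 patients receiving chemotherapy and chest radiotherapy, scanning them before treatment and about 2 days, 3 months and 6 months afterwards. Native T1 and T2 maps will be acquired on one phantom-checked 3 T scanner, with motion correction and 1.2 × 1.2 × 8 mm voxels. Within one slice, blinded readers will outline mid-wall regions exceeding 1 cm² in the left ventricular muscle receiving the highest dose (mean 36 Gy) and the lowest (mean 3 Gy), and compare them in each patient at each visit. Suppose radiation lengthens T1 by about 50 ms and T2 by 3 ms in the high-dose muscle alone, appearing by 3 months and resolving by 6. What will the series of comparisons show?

Let's imagine we got the wrong answer despite perfect phantom checks. What could the phantom have missed? One candidate is position in a living chest. At 3 T, field variation and the nearby lung can make two healthy wall segments differ by tens of milliseconds in T1 and a few in T2, comparable to our effect. However, those offsets should largely repeat in each patient, and we have a pretreatment scan to subtract. To mislead us, they would have to shift consistently across patients at 3 months and then shift back, which is unlikely.

Next, could we have diluted the signal with blood, fat or wrongly assigned muscle? A 1 cm² region holds about 70 voxels, and mid-wall outlines with motion correction keep most of them clear of the borders. Breathing and dose registration will blur the boundaries somewhat, but we are comparing 36 Gy with 3 Gy. We might lose a little contrast, though hardly all of it. If the baseline-corrected difference scatters between patients by roughly 40 ms for T1 and 3 ms for T2, 15 patients give standard errors near 10 ms and 0.8 ms. Our effects are about five and four times those.

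Finally, chemotherapy could alter both relaxation times. It reaches both regions, though, so its effect should mostly cancel within the slice.

We should therefore see the supposed time course. Before treatment, the high-dose minus low-dose difference will be near zero, apart from any fixed regional offset, and at 2 days it should be essentially unchanged. At 3 months it will rise by about 50 ms in T1 and 3 ms in T2, probably detectable for the group though not in every patient. At 6 months it will return to baseline.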